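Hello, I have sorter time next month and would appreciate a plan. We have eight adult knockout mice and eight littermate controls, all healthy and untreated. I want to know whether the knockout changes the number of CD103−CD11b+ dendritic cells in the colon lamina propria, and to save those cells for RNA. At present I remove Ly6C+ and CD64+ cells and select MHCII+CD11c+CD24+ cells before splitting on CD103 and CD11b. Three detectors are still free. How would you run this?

Spend two of those detectors on CD14 and CD26, because only the pair resolves your population. Expect around 30% of your current gate to be CD14+. Some are genuine DCs, which a CD14 dump would lose. The others are macrophages that slip through because they lack CD64, F4/80, CD88 and CX3CR1.

1. Use the third detector for CD88 to improve removal of conventional macrophages and transitioning monocytes.
2. Dissect the same region from every animal, since the CD14+ subsets vary along the colon.
3. Follow your existing gates, then display CD14 versus CD26. Position the boundaries with staining controls, taking CD103+ DCs as CD14−CD26+ and conventional macrophages as CD14+CD26−.
4. Sort CD14−CD26+ conventional DCs and CD14+CD26+ colon-specific DCs into separate tubes. Keep the CD14+CD26− macrophages out of your DC RNA.
5. For each mouse, multiply the parent gate count by its own combined fraction in the two DC gates.

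The lineage assignments are still provisional, so check on a pilot sort that the DCs look dendritic and the macrophages look vacuolated.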